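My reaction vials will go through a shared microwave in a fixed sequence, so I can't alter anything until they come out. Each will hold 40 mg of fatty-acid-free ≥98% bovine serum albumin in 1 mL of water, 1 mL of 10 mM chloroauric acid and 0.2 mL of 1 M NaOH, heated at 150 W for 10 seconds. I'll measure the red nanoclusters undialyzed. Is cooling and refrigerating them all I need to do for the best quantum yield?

Add palmitic acid as soon as the vials come out. Fatty-acid-free albumin alone falls short in this reaction, and six palmitic acid molecules per protein boost its quantum yield by about a quarter. Dosing immediately after synthesis is as effective as dosing beforehand, so your fixed sequence costs you nothing. The gain is known for Sigma-Aldrich protein, and the same amount is the place to start if yours comes from elsewhere.

Keep your present albumin, since defatted ≥98% with this supplement is the brightest option. For future runs with no additions, buy non-defatted ≥98%. Avoid economizing with non-defatted ≥96%, which loses about 30% by comparison.

For the readout, wait until day four, dilute to 1 mg/mL protein, and excite at 280 nm. Reference the band at 650 nm to tryptophan, taking its yield as 0.12.

Before your slot, make up palmitic acid at 15 mg/mL in ethanol. Mix 62 µL into every vial straight after heating, leave them on the bench for 20 minutes, and put them away at 4 °C.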